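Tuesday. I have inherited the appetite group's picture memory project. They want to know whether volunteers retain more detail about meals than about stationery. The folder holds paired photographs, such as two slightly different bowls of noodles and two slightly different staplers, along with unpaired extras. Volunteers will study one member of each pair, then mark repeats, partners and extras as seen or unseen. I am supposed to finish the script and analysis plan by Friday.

What would make me call the second stapler unseen? I might remember that the first had a rounder handle. I might also have no stapler in mind at all. The draft gives me full credit either way, so forgettable stationery could beat memorable meals. Confidence ratings won't rescue it, since I could feel certain in both cases.

I need three answers, then: "old" for identical, "similar" for resembling something studied, and "new" for entirely new. I'll fix that wording on the screen and make sure both categories have unpaired extras.

My main score, per volunteer and category, will be the proportion of partners called "similar" minus the proportion of extras called "similar." A paired comparison will test meals against stationery. Recognition gets its own column, with the "old" rate for repeats minus that for extras. I'll also list the "new" rate for partners minus that for repeats, without calling it success, because it could favor the opposite category.

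I can't assume food behaves like emotional scenes. I'll inspect the pilot's full response table, especially whether repeats often attract "similar," which would suggest hedging.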